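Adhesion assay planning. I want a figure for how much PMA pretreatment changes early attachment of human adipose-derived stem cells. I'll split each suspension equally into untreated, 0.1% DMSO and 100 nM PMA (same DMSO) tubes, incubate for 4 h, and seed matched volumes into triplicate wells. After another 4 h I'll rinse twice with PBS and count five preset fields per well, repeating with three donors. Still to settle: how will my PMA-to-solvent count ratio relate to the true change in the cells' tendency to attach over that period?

Equal splits and matched volumes give each well about the same input, and DMSO is shared, so it cancels. Could PMA kill enough cells to pull the ratio down? That would need substantial extra death within eight hours. However, 100 nM is a routine dose for activating protein kinase C, and mesenchymal cells generally tolerate it for this long. Even a few percent extra loss would only lower the ratio by a few percent. Four hours after seeding is also too soon for division to matter. I'll calculate a ratio for each donor and average those. The PMA-to-solvent ratio should approximate the true fold change in early attachment, within counting and donor variation.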